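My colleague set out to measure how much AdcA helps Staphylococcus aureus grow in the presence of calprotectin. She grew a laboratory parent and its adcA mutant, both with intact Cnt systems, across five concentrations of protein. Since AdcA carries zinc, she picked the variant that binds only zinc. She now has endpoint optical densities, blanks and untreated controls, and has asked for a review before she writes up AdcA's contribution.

Most people would reach for the same variant, expecting the native protein's zinc stress with fewer complications. However, disabling the other site leaves manganese and ferrous iron available. These metals appear to hinder zinc uptake through Cnt and staphylopine, pushing the cells onto AdcA. The mutant can then show a defect that is absent with native calprotectin, although the variant binds half as much zinc.

Her plates therefore tell her whether AdcA matters while other metals remain available. For her intended claim, the essential revision is to repeat the series with wild-type protein.

She should hold background metals constant, avoid excess manganese, and cover doses from no inhibition to strong inhibition of the parent. For each strain, R is the blank-corrected density with protein divided by that without. She should report 1 − R(mutant)/R(parent) separately for every protein and dose.

If wild-type protein reveals no defect, cnt and double mutants can test for overlapping functions. Evidence for the variant effect is narrow and its mechanism is inferred, so her two series must establish its size in this strain.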